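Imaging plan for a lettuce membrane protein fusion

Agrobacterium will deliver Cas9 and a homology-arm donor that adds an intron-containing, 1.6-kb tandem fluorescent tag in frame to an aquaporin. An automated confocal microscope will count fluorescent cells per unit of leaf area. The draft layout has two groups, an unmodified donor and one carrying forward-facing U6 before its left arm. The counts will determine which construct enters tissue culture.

We will add a third group, with U6 outside the right arm reading backward. U6 can be ineffective at one end yet help severalfold at the other, so two groups could wrongly send us to a promoterless donor that yields no lines.

All modules will have flanking guide sites and share the same nuclease and guides. At two days, we will divide each group's fluorescent cell density by the promoterless value, across at least three independent experiments, and advance the highest. Support for either end is thin, so any null will apply only to the arrangement tested.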